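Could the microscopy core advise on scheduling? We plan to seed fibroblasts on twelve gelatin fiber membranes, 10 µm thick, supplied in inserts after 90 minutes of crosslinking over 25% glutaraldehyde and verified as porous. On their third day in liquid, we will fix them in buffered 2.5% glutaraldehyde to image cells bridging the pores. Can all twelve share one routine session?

Yes, provided the fibers hold their form in a water-based treatment, so we considered that first. Water can merge delicate soluble structures faster than a fixative secures them. Freshly spun gelatin is vulnerable even to humid glutaraldehyde vapor, which is why it is crosslinked on a thick, removable layer of polyvinylpyrrolidone fibers that probably draws off moisture.

That danger belongs to gelatin that has yet to be crosslinked. Yours will arrive with a treatment that gives over a week of stability in liquid, and day three is well inside that period. Book one session. We will fix all twelve directly in their inserts, then dehydrate, critical-point dry and coat them as usual.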